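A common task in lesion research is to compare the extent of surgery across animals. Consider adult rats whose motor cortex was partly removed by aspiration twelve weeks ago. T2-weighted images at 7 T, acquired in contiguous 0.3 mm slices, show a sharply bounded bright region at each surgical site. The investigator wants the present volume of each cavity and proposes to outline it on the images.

Before tracing a bright region, establish what produces it. An hour after an NMDA infusion, brightness at 7 T reflects oedema, much of it in tissue that will survive. It is then at its greatest extent and is nearly absent with vehicle, making it useful for recognising successful infusions, but it covers about five times the final lesion. Such lesions are best measured later with NeuN, because glia occupy the remaining tissue and low-power cresyl violet tracing recovers only about half the loss, or less after months. Results vary among laboratories, so anyone making those lesions should check scans against their own histology.

Here the tissue was aspirated twelve weeks ago. Surgical oedema has long resolved, and the bright region is fluid filling the very space to be measured. Direct outlining is therefore appropriate, and it proceeds as follows.

1. Code the scans so that the tracer does not know each animal's group, and confirm that the slices cover the whole cavity.
2. Apply consistent display settings, using ventricular fluid as the reference for brightness.
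3. Outline the cavity on every slice in which it appears. Where it opens onto the brain surface, close the outline along the expected cortical contour, guided by the opposite hemisphere.
4. Exclude the lateral ventricle, and follow one rule for edge pixels, such as including those closer in intensity to fluid than to cortex.
5. Add the areas in square millimetres and multiply by 0.3 mm to obtain cubic millimetres.
6. Retrace several scans without viewing the first outlines to assess repeatability.
7. Report the result as cavity volume at twelve weeks, together with the slice spacing and boundary rules.

No correction for oedema or neuronal immunostain is needed. The investigator can use the traced volumes as proposed.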